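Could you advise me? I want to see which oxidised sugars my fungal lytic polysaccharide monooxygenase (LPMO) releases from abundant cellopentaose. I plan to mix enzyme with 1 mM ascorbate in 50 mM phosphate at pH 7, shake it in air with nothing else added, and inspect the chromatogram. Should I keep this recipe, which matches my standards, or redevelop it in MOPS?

A lone, concentrated buffer invites suspicion, because weak side interactions multiply with abundance. Phosphate can slow copper reduction about tenfold in some LPMOs, and shorten their lives when added peroxide drives them hard.

Slow reduction only costs product, though, when the enzyme needs reducing faster than it can be reduced. Your reaction has to generate its own peroxide from air, and that trickle sets the pace. Each reduction supports around twenty cleavages, so millimolar ascorbate has ample time to keep up.

Keep the phosphate recipe. Run it with your usual controls, identify the peaks against your standards, and name the buffer and air-driven conditions when you report the products.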